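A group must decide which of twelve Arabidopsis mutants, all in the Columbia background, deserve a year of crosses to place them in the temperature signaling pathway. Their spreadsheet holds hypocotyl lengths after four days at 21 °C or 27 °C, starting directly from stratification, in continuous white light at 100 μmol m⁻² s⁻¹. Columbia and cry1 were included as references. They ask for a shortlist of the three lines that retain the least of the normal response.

The shortlist depends on a ratio, so begin with how that ratio arises.

1. Each genotype yields two mean lengths. Its percent response is P = 100 × (L27 − L21)/L21, and the fraction it retains is R = P(mutant)/P(Columbia).

2. An error in the mutant's P is therefore divided by Columbia's P. Ten percentage points shift R by 0.5 when Columbia gains 20%, but by only 0.04 when it gains 250%. A dependable ranking requires a strong reference response.

3. That response depends jointly on intensity, schedule and day length. Warmth promotes elongation through PIF4, which light-activated CRY1 inhibits. In seedlings warmed from germination at 100 without long nights, Columbia gains only about a fifth. The existing spreadsheet could therefore rank largely noise.

4. Restore the denominator by regrowing. Keep the four-day schedule at about 10 μmol m⁻² s⁻¹, expecting roughly a 150% gain. Alternatively, stay at 100, grow all plates at 21 °C for four days and move half to 27 °C for four more, expecting length to more than triple. Seven days in 8-hour days can also work in bright light, although day-length effects need checking locally.

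5. Read the controls according to the regime. The cry1 percentage exceeds Columbia's in the original conditions, but falls below it in dim light or after cool pre-growth. Since even the direction of a mutant's effect can change, rankings cannot be carried between regimes.

6. Pilot Columbia and cry1 at several intensities on the chosen schedule. The reversal is unexplained and thinly documented, and 10 is not a proven optimum. A weak Columbia response beside a strong cry1 response calls for dimmer light or a cool start.

7. Measure at least 30 seedlings per group in three biological replicates, and calculate R for each replicate.

8. Shortlist the three lines with consistently lowest R, after inspecting absolute lengths. A tall cool baseline lowers P, so a low score alone does not establish defective warm signaling.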